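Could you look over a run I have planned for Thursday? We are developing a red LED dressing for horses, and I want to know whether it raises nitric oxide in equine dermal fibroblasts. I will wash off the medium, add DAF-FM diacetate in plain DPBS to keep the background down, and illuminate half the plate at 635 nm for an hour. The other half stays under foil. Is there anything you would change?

Add 8 mM sodium pyruvate to that DPBS. Washing away the medium removes the cells' fuel, which can decide whether light raises the signal, lowers it or does nothing. As starting expectations, look for a rise of roughly 15% with pyruvate, no change without substrate, and a fall of roughly 20% with succinate. Plain buffer could therefore make your LEDs seem inactive. The evidence covers only one retinal cell line, so first try your fibroblasts with pyruvate, without substrate and with any other fuel you might use, giving each its own covered wells.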